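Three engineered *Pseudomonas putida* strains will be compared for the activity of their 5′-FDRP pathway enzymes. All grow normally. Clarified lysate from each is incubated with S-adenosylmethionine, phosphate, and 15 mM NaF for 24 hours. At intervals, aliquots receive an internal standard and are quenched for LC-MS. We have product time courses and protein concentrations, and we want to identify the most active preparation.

Fluoride is added to clarified lysate, so there are no cells for the product to leave. In living cultures fed fluoride for a day or two, 5′-FDRP collects mainly in the medium, and normal growth can mask damaged membranes. Here each aliquot represents the entire reaction, making separate fractions and membrane staining unnecessary. We will follow the ordinary assay calculation: convert signals to product amounts using matrix-matched standards, fit the initial linear portion of each time course, and divide the slope by protein mass. Preparations will be ranked by this specific activity.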